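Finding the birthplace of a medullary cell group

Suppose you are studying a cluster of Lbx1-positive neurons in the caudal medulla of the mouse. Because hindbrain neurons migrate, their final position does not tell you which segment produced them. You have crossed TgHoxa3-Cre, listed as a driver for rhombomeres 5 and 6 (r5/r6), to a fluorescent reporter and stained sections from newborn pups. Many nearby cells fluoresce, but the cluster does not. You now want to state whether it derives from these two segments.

An unlabeled cell can be excluded only from territory that the driver actually recombines. TgHoxa3-Cre covers r5 and rostral r6 but misses caudal r6, so an entire r6 population can remain dark. Strong labeling of an r5 control cannot expose this regional gap. Make MafB-Cre, which covers all of r6, your main test.

1. Cross MafB-Cre, TgHoxa3-Cre and Egr2-Cre, which marks r3 and r5, separately to the same reporter. A nuclear reporter is easiest to score against Lbx1 staining.

2. Collect matched embryos when the neurons are specified, for example at E11.5. Take the caudal edge of the Egr2-Cre r5 stripe as the r5/r6 border, and measure how far beyond it each other driver extends. Label beside the otic vesicle does not prove full coverage.

3. For each animal and driver, divide the cluster's reporter-positive, Lbx1-positive cells by all its Lbx1-positive cells.

4. Read the drivers together. Labeling by all three indicates r5. Labeling by MafB-Cre and TgHoxa3-Cre without Egr2-Cre indicates rostral r6. Labeling by MafB-Cre alone suggests caudal r6. Absence of MafB-Cre labeling supports another origin once coverage is verified. Partial labeling may mean mixed origin or mosaic recombination.

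5. Check the cluster for late Cre expression, since MafB is also expressed in some differentiated neurons and in microglia. Where possible, use each driver to disrupt a gene the neurons require, and see whether the defects follow the labeling pattern.

The evidence for these domains is limited, and caudal r6 assignments rest largely on differences between drivers. The exact edge may also vary with reporter and genetic background, which is why you map it in your own embryos.

If TgHoxa3-Cre is your only line, a positive result remains informative. Report a negative one as "not derived from r5 or rostral r6, with caudal r6 untested."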